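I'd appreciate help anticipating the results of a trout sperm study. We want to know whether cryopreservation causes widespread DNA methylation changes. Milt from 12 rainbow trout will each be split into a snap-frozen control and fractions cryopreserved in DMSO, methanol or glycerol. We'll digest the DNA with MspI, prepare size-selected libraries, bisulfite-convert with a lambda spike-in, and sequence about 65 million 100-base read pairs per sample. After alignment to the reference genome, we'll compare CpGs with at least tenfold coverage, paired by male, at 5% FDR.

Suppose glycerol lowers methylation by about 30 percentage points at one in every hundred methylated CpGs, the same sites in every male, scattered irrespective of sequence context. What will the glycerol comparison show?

My first question is whether the MspI libraries could miss the affected sites. They favor CpG-rich fragments and leave most of the genome unread, which would matter if the changes clustered elsewhere. Here they are scattered irrespective of context, so about 1% of the methylated CpGs I sample should still be affected. That gives roughly 10,000 sites per million methylated CpGs adequately covered.

Next I check whether read sampling could obscure them. For a fall from 90% to 60% at tenfold coverage, I estimate a sampling error of roughly 18 percentage points for one male's paired difference, or about 5 across twelve males. A consistent 30-point drop is nearly six standard errors, and deeper coverage improves that, so many sites should survive FDR correction.

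I expect the glycerol comparison to show thousands of significant CpGs, possibly tens of thousands depending on shared coverage, overwhelmingly hypomethylated by about 30 points and approaching 1% of the methylated sites tested. They will mostly be isolated, so region-based tests may find little. Average methylation will fall by only about 0.3 points or less, but the planned site-level analysis should clearly reveal the dispersed loss.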